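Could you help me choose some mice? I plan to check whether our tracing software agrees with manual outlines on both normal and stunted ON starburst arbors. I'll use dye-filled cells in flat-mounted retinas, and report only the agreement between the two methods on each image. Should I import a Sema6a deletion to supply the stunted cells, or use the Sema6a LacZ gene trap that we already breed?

Your plan involves a gene that is interrupted but still present, and such alleles can go on working a little. That misleads people when they take a normal-looking cell as proof that the gene is unnecessary. This trap apparently retains enough function to spare OFF starburst cells, so a requirement shared by both types looks confined to ON cells.

Residual function may well soften your ON phenotype too. But you are comparing two measurements of the same image, and drawing no conclusion about what Sema6a does. All you need is a supply of clearly small arbors, and the trap reduces ON area by more than half. Use the mice that you already breed, with wild-type littermates for the normal arbors.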